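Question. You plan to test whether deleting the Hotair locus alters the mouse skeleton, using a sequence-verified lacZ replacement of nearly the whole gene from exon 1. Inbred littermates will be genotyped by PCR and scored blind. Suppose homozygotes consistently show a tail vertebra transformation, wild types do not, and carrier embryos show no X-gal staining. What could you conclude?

Model answer. Strain background is the usual concern, but these animals are inbred littermates.

More striking is that one allele serves as both deletion and reporter. Removing a gene's interior may also remove signals needed to express its replacement. This possibly explains why Hotair lacZ reports faithfully from exon 2 but fails in the near-complete replacement. Blank embryos are thus expected here, and would mislead anyone mapping expression.

That failure can only corrupt a conclusion that depends on staining. Here sequencing establishes the deletion, PCR assigns the groups, and bones supply the outcome. None requires lacZ activity. The ordinary reading stands, with no further reporter work: replacing this locus causes the tail vertebra transformation.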